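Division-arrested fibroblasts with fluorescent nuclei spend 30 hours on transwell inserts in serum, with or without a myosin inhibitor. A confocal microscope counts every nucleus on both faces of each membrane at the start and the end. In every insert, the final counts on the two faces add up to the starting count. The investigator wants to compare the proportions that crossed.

Without division or death, N starting cells end up on top, T, on the underside, U, or detached in the lower well, D. Thus N = T + U + D, and the number that crossed is U + D.

In long assays with serum or weakened anchoring, D can be substantial, and U alone then understates crossing. Here, however, T + U = N in every insert, which gives D = 0.

The ordinary underside count is therefore right. Calculate U/N for each insert and compare the groups across independent experiments.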